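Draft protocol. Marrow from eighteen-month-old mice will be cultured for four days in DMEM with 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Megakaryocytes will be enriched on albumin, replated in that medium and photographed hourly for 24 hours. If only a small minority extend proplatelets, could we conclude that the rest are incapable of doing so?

Comments. This tests a final function while still supplying the signal to grow. Cells kept cycling may miss the phase in which that function occurs, and so look incapable.

Proplatelets arise almost entirely in G1, where serum withdrawal appears to hold mature megakaryocytes. With serum present, you might write off competent cells. Removing it can recruit more of them, although results vary among labs, so check before concluding anything:

1. Retain serum throughout maturation.
2. After enrichment, wash gently without serum and immediately resuspend half the cells in warm, serum-free DMEM, where hirudin is optional.
3. Give the remainder complete medium, matching thrombopoietin.
4. Compare percentages, absolute counts and viability over 24 hours in at least three independent preparations.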